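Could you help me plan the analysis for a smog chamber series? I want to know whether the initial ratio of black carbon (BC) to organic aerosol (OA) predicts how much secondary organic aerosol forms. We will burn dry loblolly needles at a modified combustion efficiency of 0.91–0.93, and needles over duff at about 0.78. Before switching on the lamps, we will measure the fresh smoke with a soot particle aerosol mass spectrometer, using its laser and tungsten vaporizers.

Define your predictor using C₁⁺–C₄⁺ for BC (m/z 12, 24, 36 and 48). That gives laser-on ratios consistent with thermal-optical analysis for both fuels. Adding every cluster works for your flaming needles, but in the duff smoke roughly 90% of that total will be C₅⁺ or larger. Those burns would slide too far up the BC/OA axis and distort the relationship you are testing.

Collect parallel filters before the lamps come on, and take your spectrometer ratio from that same period, since the short sum has yet to be validated in aged smoke. Use NIOSH-870 with a correction for adsorbed vapor, setting BC equal to elemental carbon and OA to 1.8 times organic carbon.

Expect the duff burns to bunch near zero even on the filters. BC/OA will therefore say little about why one of them forms more secondary aerosol than another.

Check both sums against the filters. Unless the full sum already agrees, run your regression on the C₁⁺–C₄⁺ ratio, substituting filter values if that also disagrees.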